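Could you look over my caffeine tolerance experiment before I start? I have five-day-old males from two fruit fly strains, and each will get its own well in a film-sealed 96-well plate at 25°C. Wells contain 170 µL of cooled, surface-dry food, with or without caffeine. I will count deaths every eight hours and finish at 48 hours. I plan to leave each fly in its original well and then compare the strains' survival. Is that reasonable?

Yes, run it as planned. Sealed wells become a concern in assays lasting weeks, when droplets build up between infrequent plate changes and appear to kill susceptible strains. Those assays call for new plates every 2–3 days. Yours ends at 48 hours, within a single such interval, so no transfer is needed.

Put both strains and both foods on each of several replicate plates, with positions randomized. Score deaths on schedule, censor survivors at the final count, and compare the curves, using the caffeine-free wells to establish each strain's background mortality.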